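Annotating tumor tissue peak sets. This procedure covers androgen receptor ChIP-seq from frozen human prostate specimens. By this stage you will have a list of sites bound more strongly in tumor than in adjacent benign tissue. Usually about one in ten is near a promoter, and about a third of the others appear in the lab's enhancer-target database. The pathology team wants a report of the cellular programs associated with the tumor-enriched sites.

Two thirds of the distal sites have no database entry. That is weak evidence of inactivity, because such databases are patchy, and excluding those sites would make real programs harder to detect.

1. Match sites within 5 kb of a start site to the nearest gene, their likeliest target.
2. Load DNase and CAGE enhancers pooled over cell types, minus promoter windows. Leave their edges unchanged, because padding to 1 kb to capture more sites tends to degrade enrichment.
3. Accept every direct ChIA-PET, CAGE correlation or DNase correlation link, since an enhancer may control several genes, including distant ones.
4. Match all the other sites to the nearest start site. Never skip this, because without full coverage you should expect no advantage over proximity alone.
5. Test with Poly-Enrich at FDR < 0.05, so that genes assigned more DNA gain no unfair advantage.
6. Report at the level of programs. This inclusive map admits some wrong pairs, so naming one site's target requires firmer evidence from prostate cells.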